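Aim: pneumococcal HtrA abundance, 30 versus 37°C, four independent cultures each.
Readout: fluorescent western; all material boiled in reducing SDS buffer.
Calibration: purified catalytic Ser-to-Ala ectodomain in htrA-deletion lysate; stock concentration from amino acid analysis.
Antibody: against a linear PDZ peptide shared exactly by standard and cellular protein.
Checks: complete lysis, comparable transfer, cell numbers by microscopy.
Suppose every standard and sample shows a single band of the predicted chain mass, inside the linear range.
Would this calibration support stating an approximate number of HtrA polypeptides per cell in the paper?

An HtrA molecule in the culture begins anchored in the membrane, possibly assembled with other subunits, while its counterpart in the standard is a soluble, inactive ectodomain. Those differences would matter in a native binding or activity assay. Once boiled in reducing SDS, however, both become unfolded chains presenting the same linear PDZ peptide, so the antibody has little basis for treating them differently. Oligomeric state also does not affect a result expressed as polypeptides.

Between harvest and denaturation, the cellular protease could cleave itself, whereas the Ser-to-Ala standard could not. Appreciable cleavage would be expected to leave smaller bands or a smear, and every sample shows one band at its predicted mass. Fragments lacking the epitope cannot be strictly excluded, but nothing suggests a loss large enough to upset an approximate count of intact chains. Complete lysis addresses the concern that membrane-bound protein stays behind in unbroken cells.

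In the gel and on the blot, the standard travels in deletion lysate, so it meets a similar protein background without any endogenous HtrA adding to its signal. The missing anchor makes it somewhat shorter, but transfer has been shown to be comparable. Amino acid analysis gives a sound molar concentration for the known ectodomain sequence, and each chain carries one epitope, so equal signal corresponds to about equal numbers of molecules despite the difference in mass. All readings fall within the linear range.

The remaining step is division by cell number. Pneumococci grow as pairs and chains, and chain length or cell size could change with temperature, which would bias colony counts or optical density. Microscopy counts the cells directly and avoids that dependence. Four independent cultures at each temperature then show how much the estimate varies biologically.

The calibration supports the statement as designed. The paper can give the approximate mean number of HtrA polypeptides per cell at 30 and 37°C, with the spread across cultures, and no further control is needed.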